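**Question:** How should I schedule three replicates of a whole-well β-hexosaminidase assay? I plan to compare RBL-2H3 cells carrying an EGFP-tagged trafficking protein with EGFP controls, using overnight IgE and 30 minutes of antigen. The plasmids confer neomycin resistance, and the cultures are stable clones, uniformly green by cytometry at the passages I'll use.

**Best answer:** A pooled measurement invites the question of whom the manipulation missed, since those cells get counted as something they aren't. In developing mouse cortex, small tracer injections miss the earliest-born neurons, which are then classified by default.

In a transient RBL-2H3 transfection, about half the cells may secrete without expressing anything, halving the apparent effect. There you would schedule 0.6 mg/ml G418 from 24 to 48 hours, which can bring expressers to nearly 90%.

But dilution requires nonexpressing cells, and your clones are uniformly positive. You need no enrichment day. Plate equal numbers, sensitize overnight and stimulate next morning. Run test and control clones together on each of three separate days.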